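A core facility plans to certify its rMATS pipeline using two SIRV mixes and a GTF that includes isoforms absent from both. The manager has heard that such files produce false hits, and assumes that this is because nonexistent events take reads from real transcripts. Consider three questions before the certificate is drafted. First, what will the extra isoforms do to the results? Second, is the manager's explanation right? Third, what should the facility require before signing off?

1. They add candidates, since rMATS builds events from the annotation. The significant list grows with both real events and absent structures, and strict P cutoffs leave some false ones.

2. It may be. Shared reads could make false candidates significant, but some calls might be real junction changes given the wrong exon boundaries.

3. Run the same alignments with full and expressed-only GTFs, then inspect every defining junction in about 20 calls unique to the full run. If many lack support, certify EventPointer BAM instead, or require both paths to fit known transcripts.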